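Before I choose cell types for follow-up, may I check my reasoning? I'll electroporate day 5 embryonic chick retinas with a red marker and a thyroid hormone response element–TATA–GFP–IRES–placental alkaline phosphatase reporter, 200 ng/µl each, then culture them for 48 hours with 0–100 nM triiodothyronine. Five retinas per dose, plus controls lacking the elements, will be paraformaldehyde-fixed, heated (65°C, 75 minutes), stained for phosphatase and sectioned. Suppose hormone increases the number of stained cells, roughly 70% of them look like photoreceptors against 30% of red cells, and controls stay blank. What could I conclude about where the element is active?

The phosphatase is translated from the IRES, so staining depends on IRES efficiency as well as on transcription, and that efficiency can vary between cell types. Could that alone produce your photoreceptor bias?

Going from 30% of red cells to 70% of stained cells means that the odds of being a photoreceptor rise from 3:7 to 7:3. An electroporated photoreceptor is therefore roughly five times as likely to stain as any other electroporated cell. For the IRES to explain this, it would have to work so poorly in the other cells that most of those transcribing the reporter stayed blank. That seems unlikely here. The usual viral IRES works in a broad range of cells, including retinal neurons and progenitors, and placental phosphatase is a stable enzyme whose product accumulates during staining. You are scoring cells as stained or unstained, so modest differences in translation would mostly alter how dark they look and shift a few borderline cells. I wouldn't expect them to create a fivefold preference.

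The rest of the design supports the straightforward reading. The blank controls show that staining requires the response elements and that the heat step has removed endogenous phosphatase activity. The increase with triiodothyronine shows hormone responsiveness, and the red marker accounts for which cells electroporation reaches.

So you could conclude that the element is hormone-responsive and, among the cells electroporated at day 5, preferentially active in developing photoreceptors, as identified by morphology. It isn't exclusive to them, since about 30% of stained cells look like something else. I'd report the stained and red proportions side by side at each dose, using each retina as a replicate, and choose photoreceptors as the first cell type to follow up.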